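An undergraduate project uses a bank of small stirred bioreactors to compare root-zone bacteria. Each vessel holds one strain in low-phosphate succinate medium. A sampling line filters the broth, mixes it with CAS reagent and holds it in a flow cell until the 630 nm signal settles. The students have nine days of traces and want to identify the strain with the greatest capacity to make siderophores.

The detector sees accumulated product. Neglecting losses, its concentration is C = ∫qX dt, where X is biomass concentration and q is production per unit biomass.

Carbon source changes both factors, differently in each strain. Succinate can leave q near zero in a bacterium that produces abundantly on glucose, while glucose can fail another. Neither denser sampling nor dividing by biomass recovers product that was never made. Each strain therefore needs a glucose vessel alongside its succinate vessel, and ideally one with a third substrate.

Phosphate enters twice: it supports production in the vessel and interferes in the flow cell. Lowering it can shrink C by a factor approaching three, although pH control may lessen the loss. Compare about 70 mM with 7 mM directly. If the richer medium yields more, merge one volume of filtrate with four of water before the reagent joins, and pass blanks and desferrioxamine B standards made in medium through the same line. Check that weak signals remain visible.

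In the linear range, C = D × [(blank − sample)/blank]/m, where D is the dilution and m is the slope against diluted standard concentration. Compare strains by their peak C over all vessels, treating near matches as equal.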